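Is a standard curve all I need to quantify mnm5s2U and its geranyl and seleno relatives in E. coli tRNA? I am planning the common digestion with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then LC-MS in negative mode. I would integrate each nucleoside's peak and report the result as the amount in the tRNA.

Those peaks come from a digestion that splits each target three ways: free nucleoside, a few percent as dinucleotide, and an unidentified heavier product of unknown abundance. Your curve measures only the first.

Take each free ion and add 306.025 for the dinucleotide and 154 (±0.2) for the other product. Look for both throughout a full-scan run, verifying isotope patterns, modified-base fragments and absence from an enzyme-only blank. Little dinucleotide does not mean complete recovery. Track all three, skip fixed corrections, and present free amounts as lower bounds until the rest is demonstrably negligible or accounted for.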